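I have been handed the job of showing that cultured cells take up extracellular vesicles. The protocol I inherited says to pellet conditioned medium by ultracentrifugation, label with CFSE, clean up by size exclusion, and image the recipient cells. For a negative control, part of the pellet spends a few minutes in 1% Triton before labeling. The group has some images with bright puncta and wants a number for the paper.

My first instinct is to expect dark Triton wells, but that assumes the particles dissolve and the column removes their remains. CFSE only needs protein amines, and the column only sees size. Resistant vesicles, co-pelleted aggregates, or aggregates formed after lysis could all leave the signal near its untreated level.

So my most important job is to inspect what comes off the column. I will compare treated and untreated eluates by particle count, fluorescence, and electron microscopy. If I still see bilayers, lysis was incomplete. If I find fluorescent particles without them, I will suspect aggregates and try a density gradient.

I should also check the detergent supply. A microliter of 1% Triton holds about 10^16 molecules, and a 100 nm vesicle has about 10^5 lipids, so the ratio is 10^11 × microliters / particles. With 10^12 particles in 20 µL, I would have only two per lipid, which may be marginal. I will pilot larger volumes and longer times.

On the plate, I need buffer for autofluorescence, dye alone for carryover, and identically processed unconditioned medium for serum particles. All three could be dark while aggregates from the donor cells light up my samples.

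I will dose equal eluate volumes from equal starting material, since matching particle counts would cancel the very loss I am testing. A dilution series will tell me whether I could see that loss.

Then I will threshold from the blanks, exclude large autofluorescent debris, and measure fluorescent area. My residual is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations. A nonsignificant difference could still hide a partial reduction.

A low residual supports a detergent-sensitive source. With a high one, I will write "cell-associated CFSE-labeled material" and leave uptake unresolved. The evidence here is narrow and these fixes are unvalidated, so my own eluates must decide.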